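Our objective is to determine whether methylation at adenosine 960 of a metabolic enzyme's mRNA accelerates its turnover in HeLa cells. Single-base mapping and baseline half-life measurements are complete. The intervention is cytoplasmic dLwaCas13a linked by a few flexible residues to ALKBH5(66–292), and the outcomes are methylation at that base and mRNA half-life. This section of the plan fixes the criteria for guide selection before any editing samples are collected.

Every test guide must span adenosine 960. The default spacer will be the reverse complement of bases 946–973, subject to uniqueness, and will be compared with another 28-mer covering the site. Adjacent placement, though suggested by ALKBH5's single-strand preference and by longer-reaching Cas13 editors, risks no editing with this construct, even across a 3-nt gap. Because that limit is not widely verified, one adjacent guide will be assayed as an expected negative. An unchanged half-life will be interpreted only where methyl loss at 960 has been confirmed.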